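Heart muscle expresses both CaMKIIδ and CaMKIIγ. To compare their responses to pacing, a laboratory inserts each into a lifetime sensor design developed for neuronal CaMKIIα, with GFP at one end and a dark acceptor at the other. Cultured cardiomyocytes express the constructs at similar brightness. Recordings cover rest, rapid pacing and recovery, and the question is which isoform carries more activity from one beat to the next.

The usual analysis scales each trace to its maximum and compares recovery times. Its flaw is the assumption that both tagged kinases assemble normally. CaMKII remains active through phosphorylation between neighbours in a holoenzyme, so a poorly assembled sensor should recover sooner and accumulate less signal, whatever the scaling.

Tolerance of tags can vary by isoform. Green Camuiα assembles, whereas Green Camuiβ appears to yield many smaller species. That evidence comes from cell-line lysate and does not establish how δ or γ behaves in myocytes, where native subunits might assist assembly. Each construct needs its own check.

The most important step is fluorescence-detection size-exclusion chromatography. Express each sensor and a singly tagged version of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and apply the supernatant to Superose 6, using 475 nm excitation and 507 nm emission. Compare the area near the reference peak with that of later peaks, and rule out cleavage with a denaturing gel.

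Corroborate the sizes by fluorescence correlation spectroscopy, including a monomeric control. Obtain the diffusion time T from G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], measuring the lateral and axial focal radii w and z with beads. Under two-photon excitation, D = w²/(8T). Holoenzymes diffuse at around 10 µm²/s and truncated monomers at around 60, but rely on your controls and remember that one fit can conceal a mixture.

Next, test mutants. Loss of calmodulin binding should eliminate the response, and loss of the autophosphorylation site should hasten recovery. Unchanged recovery suggests that the sensor may already lack sustained activity.

Where assembly is defective, alter linkers or tag positions, or coexpress increasing proportions of untagged subunits. Then repeat both sizing and pacing, calibrating amplitudes separately. Differences that disappear point to tagging artefacts, while those that survive may reflect isoform biology.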